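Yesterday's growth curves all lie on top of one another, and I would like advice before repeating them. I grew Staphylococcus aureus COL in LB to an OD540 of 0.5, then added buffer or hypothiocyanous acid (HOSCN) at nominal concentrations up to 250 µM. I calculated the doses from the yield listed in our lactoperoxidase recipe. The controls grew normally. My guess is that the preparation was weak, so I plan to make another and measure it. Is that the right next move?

Yes, the preparation is the right suspect. Overlapping curves can mislead when COL is grown in supplemented RPMI, where even a good stock delivering 250 µM causes little delay, although that medium contains little reduced thiol. Your cultures were in LB at the appropriate density. Under those conditions a true 250 µM should cost them around two hours, so go ahead with ordinary reagent troubleshooting.

1. Check the lactoperoxidase, thiocyanate, and peroxide source for age and preparation errors. Make a new batch when the cultures are nearly ready, since HOSCN decays.
2. Filter off the enzyme and keep the filtrate cold.
3. Add a known dilution to excess 2-nitro-5-thiobenzoate and measure the loss of absorbance at 412 nm against a buffer-only addition. For a 1 cm light path, multiply that loss by the dilution factor and divide by 28,300 to obtain mol/L. If all the yellow color disappears, dilute further and repeat. If little disappears even with a larger addition, replace the reagents.
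4. Split three separately grown LB cultures at your usual OD540 of 0.5. Avoid overshooting, because more cells detoxify the dose faster.
5. Using the measured concentration, promptly deliver 0, 95, 135, 175, and 250 µM. Top up each addition with buffer to a common volume.
6. Track the cultures for about four hours. Look for a pause of around an hour near 135 µM and a longer one at the top dose, followed by normal growth. These are approximate guides for this strain, so work from your own curves.
7. Choose a concentration that keeps the cells paused through your sampling time. For a 30-minute sample, 175 µM is a sensible candidate.
8. Verify that colony counts at that time are no lower than before dosing. If you are heading toward sequencing, also confirm induction of *merA*, which encodes the HOSCN reductase.

From now on, assay each batch on the day you use it.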